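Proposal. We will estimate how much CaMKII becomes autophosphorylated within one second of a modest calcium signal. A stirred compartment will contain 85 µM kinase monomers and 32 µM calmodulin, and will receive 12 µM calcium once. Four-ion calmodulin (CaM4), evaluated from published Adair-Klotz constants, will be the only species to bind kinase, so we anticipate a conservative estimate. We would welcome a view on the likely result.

Review. Calling the estimate conservative accounts for one simplification, but there are two. The second replaces a sequence of binding events with its eventual balance. Where the ligand supply is small and the deadline early, that substitution can create an abundance of finished complexes which the actual rates would not deliver.

You are right that excluding partly loaded calmodulin lowers the output severalfold. However, you are also asking 12 µM calcium to load a pool with 128 µM of sites within a second. Simultaneous filling of the quick N-lobe and the slow C-lobe is probably uncommon. Your supposed lower bound is likely to be a large overestimate.

Under conditions like these, the equilibrium calculation wins by a wide margin, leaving autophosphorylation around 100 times above that from lobe-resolved kinetics, and sometimes more. This figure is computational only, and does not distinguish slow loading from calcium depletion.

Please drop the word "conservative" and specify a mass-action model with nine calmodulin states, each free or kinase-bound. Conserve calcium and keep every binding cycle thermodynamically consistent. Allow paired subunits to phosphorylate at about 1 per second with CaM4, and at a tenth to a twentieth of that with one lobe loaded. Include a plot of free calcium and all loading states, in which combined CaM4 must remain at or below 3 µM.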